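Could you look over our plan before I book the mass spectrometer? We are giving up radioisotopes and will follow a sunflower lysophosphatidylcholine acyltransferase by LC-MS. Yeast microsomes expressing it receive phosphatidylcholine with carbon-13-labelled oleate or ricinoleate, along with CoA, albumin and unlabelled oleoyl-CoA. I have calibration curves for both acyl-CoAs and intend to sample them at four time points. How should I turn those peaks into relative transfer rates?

Add the labelled free fatty acids to your run, or ricinoleate will look like a poor substrate. Yeast thioesterases cleave its CoA ester about fivefold faster than oleoyl-CoA, and neither albumin nor your unlabelled pool saves it, so almost none reaches the detector intact.

At every time point, quantify labelled acyl-CoA from the aqueous layer plus protein, and labelled free acid from the chloroform layer, each against suitable standards. Sum the moles, subtract empty-vector values, and compare initial slopes. Check that scavenging CoA with excess dithionitrobenzoic acid nearly abolishes both products, which argues against phospholipase activity.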